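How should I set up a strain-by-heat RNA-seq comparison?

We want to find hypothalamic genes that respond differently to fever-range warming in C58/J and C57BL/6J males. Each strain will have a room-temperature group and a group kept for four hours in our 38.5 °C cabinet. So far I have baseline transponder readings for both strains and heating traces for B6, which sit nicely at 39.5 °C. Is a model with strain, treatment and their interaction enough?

Putting both strains through one cabinet setting is the standard design, but it gives them different fevers. C58/J goes above 40 °C at your setting, even though it starts out cooler. It needs roughly 33.5 °C to hold 39.5 °C. Your interaction term would mix genetic differences with the effects of more severe heating, and a temperature covariate cannot reliably separate them when temperature tracks strain.

Sort out the exposure before collecting tissue. Try two or three implanted C58/J males at 33.5 °C, checking every five minutes until steady and at least every twenty afterwards. Go up by 0.5–1 °C only if they level off too low, and back off if one gets close to 40 °C. Arrange with your vet to pull and cool any mouse that is distressed or hits 40.5 °C. That starting value comes from a single lab, so verify that each animal holds 39–40 °C for four hours in your cabinet.

Then heat each strain at its own setting, publish both settings with the traces, and fit the model you proposed.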